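Living things bring their recent past to every test. Mice that watch others receive a tone and a shock learn that fear more readily themselves. Housed alone from the day before watching, however, they later freeze less under the same training, for unknown reasons.

Similarly, some Haemophilus influenzae strains started with little heme, an iron-bearing nutrient, grow normally at first in depleted broth but yield erratic RNA. Their reserves probably run short before cell counts show it. In both cases, preparation shapes the readout.

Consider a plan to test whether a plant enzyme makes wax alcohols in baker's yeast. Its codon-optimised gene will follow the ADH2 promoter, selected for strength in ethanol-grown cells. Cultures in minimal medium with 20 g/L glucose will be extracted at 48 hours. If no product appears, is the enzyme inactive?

The promoter's credentials come from differently prepared cells, and sharing ethanol as a fuel does not guarantee the same behaviour. Exhausting glucose is the counterpart of isolation or a lean starter, and low expression could condemn a working enzyme.

Strength on ethanol does not predict strength after glucose runs out. Limited reporter evidence puts ADH2 about thirtyfold lower in such batches, for uncertain reasons. Here, change the promoter and keep the culture. SSA1 and HXT7 both rise across the transition, peaking near 48 and 24 hours respectively, so start with SSA1. Follow a GFP fusion to harvest in this medium, and confirm that the enzyme accumulates before interpreting an empty extract.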